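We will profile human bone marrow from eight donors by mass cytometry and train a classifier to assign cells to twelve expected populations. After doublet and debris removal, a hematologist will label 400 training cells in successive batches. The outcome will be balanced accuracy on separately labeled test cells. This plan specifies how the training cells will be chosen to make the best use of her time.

Mass cytometry data arise as metal-tagged antibodies on each cell are measured in an ion cloud, and two cells occasionally register as one event. Because some such events survive filtering, selecting at the 75th percentile of uncertainty can look prudent. We will not do so, since on cleaned data at this budget it consistently produces worse classifiers than random selection.

Test cells will be drawn at random and set aside first. We will then label 20 starting cells by cycling through the twelve populations, each time taking the remaining cell with the highest mean expression of that population's markers. A random forest will be fitted to the first 20 principal components of arcsinh-transformed, centered and scaled intensities.

In each round, the hematologist will label the 10 cells with the highest entropy, −Σ p log p across predicted classes, and the forest will be refitted. Only independently confirmed doublets or debris will be skipped. This procedure consistently beats random selection, possibly in part through its starting cells. We will run it for 38 rounds to reach 400 labels.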